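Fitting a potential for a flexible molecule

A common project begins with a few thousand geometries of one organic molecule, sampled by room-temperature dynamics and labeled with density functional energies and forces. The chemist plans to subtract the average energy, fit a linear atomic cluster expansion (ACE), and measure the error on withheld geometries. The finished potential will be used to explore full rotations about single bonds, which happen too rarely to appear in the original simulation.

Before fitting, replace that average with isolated-atom energies. In a body-ordered model, interactions vanish as atoms separate, leaving only the one-body terms. Setting these from the mean declares free atoms as stable as the molecule. This affects even intact geometries: an unsampled rotational barrier can become an energy drop. Atomic references force a deep binding well, which is probably why the energy then rises away from the data.

Calculate each element's energy E0(Z) as a lone atom in its ground spin state, with the training settings. Fix the one-body terms to these values and fit forces together with

E_bind = E_total − Σ_Z N_Z E0(Z),

where N_Z counts atoms of element Z. The targets should be several negative eV per atom. Leave them uncentered and allow no free intercept.

Withheld geometries cannot settle this choice, because they resemble the training set and tend to favor mean-centering slightly. Direct evidence for the benefit is limited, so compare the potential with density functional torsion scans that extend past the sampled angles.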